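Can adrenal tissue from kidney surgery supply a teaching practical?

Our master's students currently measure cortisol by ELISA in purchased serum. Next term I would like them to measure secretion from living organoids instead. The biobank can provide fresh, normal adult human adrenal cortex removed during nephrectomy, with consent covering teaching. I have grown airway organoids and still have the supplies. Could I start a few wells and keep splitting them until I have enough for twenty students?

Start many wells and schedule the class by passage three. Expansion declines steeply after that, however good the organoids look.

The bigger change from airway work is to leave out Matrigel. Adult cortical cells form organoids by clumping together in liquid. Set in domes, they grow adherently instead, and most never make it through a split.

Make 24-well plates non-adhesive with 1.6% Pluronic F-127 in PBS for two hours at room temperature, then wash twice. Release cells from minced tissue using collagenase I (1,000 U/mL) for 30 minutes at 37°C, add 10% serum and sieve at 70 µm. Each well gets about 30,000 cells suspended in organoid medium with, in ng/mL, 200 WNT3A, 500 R-spondin1, 50 each of EGF and FGF2, 25 FGF7 and 100 FGF10. Renew it every three days, leaving the floating clumps in the well.

The method has only narrow support, from tissue beside benign adrenal tumours. Rehearse with your nephrectomy material, checking for aggregates within a week and a cortisol rise after ACTH.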